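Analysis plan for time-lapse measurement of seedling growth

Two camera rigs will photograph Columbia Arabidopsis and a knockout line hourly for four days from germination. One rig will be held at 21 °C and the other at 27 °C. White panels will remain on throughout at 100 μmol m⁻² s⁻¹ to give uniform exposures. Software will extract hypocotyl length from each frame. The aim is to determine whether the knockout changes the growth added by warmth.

Most analysts would compare the growth curves straight away. However, constant bright light nearly erases the warm response in seedlings warmed from germination, largely through CRY1, so similar curves could conceal a real defect.

We will first image wild type at both temperatures, at 100 and 10 μmol m⁻² s⁻¹, expecting final length increases near 20% and 150%, respectively. We will report absolute lengths with the percentages. Unless our panels allow a strong response at 100, the genotype comparison will run at 10, with schedule and day length unchanged.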